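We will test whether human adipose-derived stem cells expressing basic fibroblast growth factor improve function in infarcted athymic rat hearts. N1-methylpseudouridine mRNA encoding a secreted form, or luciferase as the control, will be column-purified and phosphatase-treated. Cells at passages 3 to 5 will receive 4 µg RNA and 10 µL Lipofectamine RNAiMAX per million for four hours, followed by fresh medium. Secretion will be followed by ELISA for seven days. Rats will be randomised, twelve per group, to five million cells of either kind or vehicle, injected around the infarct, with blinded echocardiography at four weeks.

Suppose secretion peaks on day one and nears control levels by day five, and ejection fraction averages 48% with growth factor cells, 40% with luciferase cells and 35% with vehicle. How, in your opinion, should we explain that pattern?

A peak on day one that fades by day five is the expected course for transfected mRNA, which degrades over days. Could the lipid or RNA instead be killing the cells? To change the interpretation, losses would have to be severe or differ substantially between the cell groups. Four hours at this ordinary lipid dose is usually tolerated, and nucleoside modification and phosphatase treatment limit innate immune activation. The luciferase cells also receive identical handling, so any modest loss would lower both live doses without creating an eight-point advantage for one.

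Brief secretion is compatible with a benefit at four weeks, because early support for vessel growth and cell survival can preserve myocardium and limit later remodelling, although echocardiography does not distinguish these mechanisms. Randomisation and blinding support the comparisons.

Provided the differences are clear against the variation among rats, the explanation is that the control-transfected stem cells improve ejection fraction by about five percentage points, and their short pulse of basic fibroblast growth factor adds about eight more.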